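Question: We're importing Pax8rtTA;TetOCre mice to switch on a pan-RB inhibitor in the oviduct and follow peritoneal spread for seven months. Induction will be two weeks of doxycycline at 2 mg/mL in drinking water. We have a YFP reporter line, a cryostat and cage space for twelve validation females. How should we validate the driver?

Best answer: Most people would worry about weak induction, but your regimen is sufficient for the oviduct.

I'd look instead at your reliance on a repressed system doing nothing throughout the animal. Things called inactive often retain a little function, and a responsive system can make a lot of it. An overexpressed "uncoupled" adrenaline receptor still gives a substantial calcium signal, probably because the cell amplifies what little gets through.

Your amplifier is proliferation, since every recombined cell passes the RB inhibitor to its descendants. You couldn't guess the site from the promoter, but this line recombines in thymic epithelium without doxycycline while the oviduct stays clean. Expect thymic overgrowth to impair breathing and kill nearly all your experimental mice within about two months.

So pick tissues by where the mutation is dangerous as well as where Pax8 is expressed. Collect oviduct, ovary and thymus from six treated and six age-matched, never-treated reporters. Co-stain thymus for EpCAM and score the labeled fraction of epithelial cells. If there is labeling, pilot the real genotype with and without doxycycline, comparing thymus weights with Cre-negative littermates.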